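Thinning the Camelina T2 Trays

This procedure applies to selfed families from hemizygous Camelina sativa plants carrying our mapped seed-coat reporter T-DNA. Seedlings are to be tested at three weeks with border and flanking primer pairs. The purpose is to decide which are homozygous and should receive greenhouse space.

Thinning straight from the gel can discard homozygotes, whose flanking primers, lacking an intact target, can amplify a same-sized related locus.

1. Hold the tray if few or none of at least 12 carriers lack the flanking band, since about a third should.
2. Sequence each two-band plant's own products, because siblings can differ. Compare flanking reads with junction and wild-type reads at copy-specific bases.
3. Redesign primers and retest if bands are off target, since those plants are probably homozygous.
4. If all read on target, the insertion may be abnormal, so sow another line.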